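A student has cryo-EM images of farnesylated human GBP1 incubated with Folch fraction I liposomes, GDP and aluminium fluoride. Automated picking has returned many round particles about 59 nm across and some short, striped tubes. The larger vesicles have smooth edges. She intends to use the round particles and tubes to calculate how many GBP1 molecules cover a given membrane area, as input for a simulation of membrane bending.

**1. Can these particles provide a packing density on membrane?**

They almost certainly cannot. Although they resemble tiny coated vesicles and tubules, they match free GBP1 polymers seen from the face and the side. A coat is about 28 nm thick, so two opposing layers would leave almost no room for a vesicle within 59 nm. She can confirm the assignment by finding the same particles in a reaction without liposomes.

**2. Which sample would provide it?**

She needs vesicles of brain polar lipid extract, or Folch plus 25% cholesterol with polar extract as a positive control. Plain Folch favours self-assembly in solution despite its negative charge, and enriching it with PS or PI(4,5)P2 leaves that unchanged. She should count molecules only in fringes that track a visible bilayer.

**3. What should she establish before collecting again?**

Evidence for the lipid preference is limited and reports disagree, so she should demonstrate binding herself. Using donor-labelled GBP1 and acceptor-labelled vesicles, she should confirm that activation raises FRET, then add protein until the signal levels off. On 0.5 mg/ml polar extract, that takes roughly 10 µM.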